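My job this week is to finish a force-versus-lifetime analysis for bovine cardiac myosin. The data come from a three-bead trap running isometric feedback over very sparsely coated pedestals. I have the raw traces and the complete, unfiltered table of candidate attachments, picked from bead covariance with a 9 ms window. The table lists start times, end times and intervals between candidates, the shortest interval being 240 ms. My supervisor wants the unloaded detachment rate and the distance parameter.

Use the candidates as listed and go straight to the standard filtering and fit. That is my plan, though feedback data always make me pause. Covariance can flick upward for under about 5 ms with the head still attached, chopping a long event into pieces with shortened lifetimes and wrong baselines. The sign is a gap below twice the window during which the motor bead stays loaded, and such gaps have to be closed first.

For my window, that means gaps below 18 ms. The smallest here is more than ten times as long, and since the table is unfiltered, no deleted fragments are hiding inside the intervals. There is nothing to rejoin.

Next I remove candidates briefer than the 18 ms dead time. For the rest, I average motor-bead force from 2 ms after binding until 2 ms before release, and subtract the level once force has settled afterward. Then I fit k(F) = k₀ exp(−Fd/kBT) by maximum likelihood, giving each duration t the density k exp[−k(t − 0.018 s)]. That yields both requested numbers.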